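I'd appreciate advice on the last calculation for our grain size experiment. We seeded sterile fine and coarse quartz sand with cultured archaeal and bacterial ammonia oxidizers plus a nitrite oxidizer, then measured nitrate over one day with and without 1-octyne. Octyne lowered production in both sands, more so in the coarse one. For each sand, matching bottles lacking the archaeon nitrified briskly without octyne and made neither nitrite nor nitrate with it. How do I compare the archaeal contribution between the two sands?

Use the ordinary calculation. For each sand, divide the full community's nitrate production under octyne by its uninhibited production. That is the archaeal share, on the usual assumption that octyne spares archaea, and the remainder is bacterial. Compare the shares with confidence intervals from your replicates.

Such comparisons mislead when bacteria escape octyne more in one sediment than another. Your bottles without the archaeon settle that question, because the same bacteria stopped completely in both sands. You can go ahead with the data you have.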